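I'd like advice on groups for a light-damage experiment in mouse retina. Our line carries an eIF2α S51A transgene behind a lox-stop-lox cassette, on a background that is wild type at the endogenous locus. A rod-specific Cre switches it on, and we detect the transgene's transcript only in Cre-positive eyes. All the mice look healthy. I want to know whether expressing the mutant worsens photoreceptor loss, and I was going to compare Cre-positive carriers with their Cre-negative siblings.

The customary approach treats Cre-negative siblings as normal, and its weakness appears when those siblings are homozygous mutants sustained by a wild-type transgene. Such animals can look well while making too little functional protein to withstand an acute insult, which hides part of the effect being measured.

In your line, the Cre-negative mice have two native wild-type alleles and a silent mutant transgene. Their stress response depends on no rescue, so use them just as you proposed.

Assign siblings of each genotype to bright light or normal lighting, keeping age, dark adaptation, and time of exposure consistent. Choose an exposure that causes moderate damage in controls, so that worsening can be seen. Include mice with the driver alone, as you would in any Cre experiment on photoreceptors, and confirm that the mutant is expressed in rods. Then have a masked observer count TUNEL-positive nuclei early and measure outer nuclear layer thickness later, at matched retinal positions. Compare the light-induced loss between genotypes.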